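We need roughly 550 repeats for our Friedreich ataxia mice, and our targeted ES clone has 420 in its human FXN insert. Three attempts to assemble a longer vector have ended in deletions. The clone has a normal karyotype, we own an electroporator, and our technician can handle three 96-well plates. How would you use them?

Fill those plates with clones given one double-strand break about 15 bp outside the repeat. Use 120 pmol of wild-type Cas9 and 230 pmol of guide for two million cells. Resist substituting a nickase, which expands C9orf72 but may leave you with no longer FXN alleles. Cutting seldom collapses this tract, and around 3% of clones should gain one or two hundred repeats. Identify them by PCR, then sequence the tract and flanks. That rate is tentative and other labs' findings are mixed, so test it on plate one.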